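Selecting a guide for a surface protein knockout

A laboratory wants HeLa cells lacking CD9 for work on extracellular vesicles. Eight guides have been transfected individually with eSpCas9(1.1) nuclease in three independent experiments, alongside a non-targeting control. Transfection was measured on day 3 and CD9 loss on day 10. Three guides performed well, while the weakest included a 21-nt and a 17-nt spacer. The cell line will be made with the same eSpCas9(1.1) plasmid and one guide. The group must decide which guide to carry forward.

Rank the guides by the knockout they produced with the nuclease, and carry the strongest forward. The measurements already in hand are the right basis for this choice.

Such a ranking can mislead when the guides are destined for paired D10A nickases. A nuclease must cut with both HNH and RuvC, whereas each nickase uses HNH alone and works beside a partner. A weak nuclease guide, even an extended or truncated one, may then be useful, so the pairs themselves must be screened with the nickase. Here, however, the line will be made with one guide and the very nuclease used for testing. Whatever limited a guide in the screen will also limit it in the final experiment.

The selection therefore proceeds in the ordinary way.

1. Take the CD9-negative fraction in the non-targeting control as the background for each experiment.
2. Score every well as (CD9-negative fraction − background) / transfected fraction. This keeps a well with better delivery from being mistaken for a better guide.
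3. Average the three scores for each guide and inspect their spread. Regard guides as tied when their differences are comparable to the variation between replicates.
4. Set aside the clearly weaker guides. The 21-nt and 17-nt spacers go with them, because they performed poorly with the enzyme that will be used.
5. Repeat the three leaders and sequence an amplicon around each cut site to confirm disruptive indels.
6. Choose the best reproducible guide, preferring the one with fewer predicted off-targets if activity is tied.
7. Transfect that guide, isolate clones, and verify both the edited alleles and the absence of CD9.

It is worth keeping the runner-up to make an independent knockout line. A vesicle phenotype that appears with two different guides is much less likely to come from an off-target edit.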